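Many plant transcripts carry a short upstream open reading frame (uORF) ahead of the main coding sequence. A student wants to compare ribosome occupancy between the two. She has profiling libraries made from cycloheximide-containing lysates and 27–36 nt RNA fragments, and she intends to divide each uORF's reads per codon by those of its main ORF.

**Which ribosomes will her calculation overlook?**

It misses those protecting about 21–25 nt, whose A-sites are inferred to be vacant. Cycloheximide does not eliminate them. Their share is usually small but may approach half, depending on the lab.

**Why doesn't the loss cancel in a ratio?**

It can be uneven. Short footprints can be overrepresented near initiation sites, and evidence from a single lab extends this to stop codons and leaders. Such positions make up nearly all of a short uORF but little of a long ORF. Her ratios are thus probably too low, if only slightly. Results elsewhere are mixed, so she must check her own material.

**How can she find the size of the error?**

She should sequence 20–38 nt fragments, separate the classes by their end positions at stop codons, and verify three-nucleotide periodicity in the short class. For each gene, she then divides the ratio from both classes together by the ratio from long reads alone. A value reproducibly above one indicates underestimation. Without new libraries, she should state her size window and the likely direction of bias.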